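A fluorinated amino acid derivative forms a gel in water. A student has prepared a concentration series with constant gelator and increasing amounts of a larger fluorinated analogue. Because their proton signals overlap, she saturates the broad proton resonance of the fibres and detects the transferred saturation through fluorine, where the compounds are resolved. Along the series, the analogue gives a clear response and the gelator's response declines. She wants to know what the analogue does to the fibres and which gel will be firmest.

These signals arise when molecules pick up saturation on a fibre and carry it into solution. Whichever nucleus is detected, the early fractional response scales roughly as

release rate constant × exchangeable bound amount / dissolved amount.

A protein has a fixed number of sites, so a competitor reduces the bound amount. Fibres have no such limit. Even a bulky, exchanging analogue can join them and hold the gelator more tightly, slowing release. Alternatively, it can hinder assembly and enlarge the dissolved pool. Both lower the ratio, so the decline could accompany a stiffer, unchanged or softer gel. Other measurements must separate the terms.

1. Measure the denominator. Once intensities plateau, integrate fully relaxed solution spectra against a coaxial standard, here using fluorine. For each compound, solid fraction = 1 − visible concentration/total concentration. Include an additive-free gel with the same total gelator.
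2. Identify the solid by carbon-13 cross-polarisation magic angle spinning (CP/MAS). Use wet gels, because drying precipitates solutes. Broad analogue peaks suggest incorporation. Sharp peaks matching pure analogue, with extra powder diffraction reflections, indicate separate crystals.
3. Measure transfer over 0.25–6 seconds of saturation. Calculate the saturation transfer difference, STD = (I₀ − Isat)/I₀, from reference and saturated intensities. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k to limit relaxation and rebinding bias.
4. Combine the evidence. Analogue STD with broad peaks supports incorporation, and stiffening is plausible if more gelator is also solid. Weak STD without peaks suggests surface contact. Absence of both suggests a dissolved additive. If dissolved gelator rises, expect softening and follow gelation kinetics.
5. Check whether the analogue's T₁ tracks the gelator's on warming, where protons can be resolved, and measure stiffness by rheology. Differences near 10% may be noise.

Slower release remains an inference, and the evidence for this scheme comes from one crystalline gelator, so let rheology settle the ranking.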